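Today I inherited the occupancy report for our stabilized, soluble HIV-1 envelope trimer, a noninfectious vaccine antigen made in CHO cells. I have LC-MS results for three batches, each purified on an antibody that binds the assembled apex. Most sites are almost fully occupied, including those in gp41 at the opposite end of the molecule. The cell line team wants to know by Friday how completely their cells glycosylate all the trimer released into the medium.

A hasty report would credit the cells with occupancy that may belong only to the molecules our antibody prefers. At some sites, that could overstate it by 20 percentage points or more. I can't exempt gp41 for being far from the apex, because a selected population can differ anywhere. Perhaps missing glycans go along with folding faults that weaken binding, though that is unproven. Stabilizing the construct doesn't exclude the problem, and all three batches passed through the same filter.

First I should settle the population. If the team wanted to characterize the antibody-purified antigen for use, I'd be done. They asked about all secreted trimer, so I need material from tag capture and size exclusion.

I'll have a His-tagged version expressed in at least two separate productions and split every harvest between the apex column and nickel resin. Nickel will also retain monomers and dimers, so I'll isolate its trimer peak by size exclusion and inspect that on a native gel. I mustn't call it natively folded on size alone.

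Both portions will get the same digestion, acquisition and processing. At each site, occupancy = glycosylated signal / (glycosylated signal + unglycosylated signal). I'll set each difference between routes beside the spread between productions. A whole-protein average would dilute the few sites that matter. The tag-derived figures become the secreted-trimer estimate, and every plot gets its purification route.

I'll also recover trimers from the antibody flow-through. With f as the fraction of trimers captured, f × bound occupancy + (1 − f) × unbound occupancy should reproduce the overall value.

On Friday I'll present the current results as the apex-bound fraction and explain that vacancy across secreted trimer may be substantially higher. I won't adjust them, since the evidence is too limited to predict which of our sites will shift or by how much. Even the new measurements will miss anything degraded inside the cells.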